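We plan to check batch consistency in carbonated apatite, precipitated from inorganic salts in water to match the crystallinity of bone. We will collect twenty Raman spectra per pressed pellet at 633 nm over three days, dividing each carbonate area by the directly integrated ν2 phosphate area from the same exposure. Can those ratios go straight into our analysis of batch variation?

Most people would worry about laser power drifting between days, but that cancels when both bands come from one exposure.

A subtler question is whether everything in an integration window belongs to the substance it is named after. When a second ingredient scatters there, its variation passes for variation in the target. In bone, organic matrix adds a shoulder near 393 cm⁻¹, which lowers carbonate-to-phosphate ratios if integrated and removes real phosphate if used as a baseline anchor. Bone therefore calls for fitting 375–500 cm⁻¹ with one organic and four phosphate Gaussians, and summing only the latter.

That error requires an organic matrix, and a powder made from inorganic salts has none. You have no shoulder to separate. Integrate ν2 directly as planned, average the ratios for each pellet, and carry them into your batch analysis.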